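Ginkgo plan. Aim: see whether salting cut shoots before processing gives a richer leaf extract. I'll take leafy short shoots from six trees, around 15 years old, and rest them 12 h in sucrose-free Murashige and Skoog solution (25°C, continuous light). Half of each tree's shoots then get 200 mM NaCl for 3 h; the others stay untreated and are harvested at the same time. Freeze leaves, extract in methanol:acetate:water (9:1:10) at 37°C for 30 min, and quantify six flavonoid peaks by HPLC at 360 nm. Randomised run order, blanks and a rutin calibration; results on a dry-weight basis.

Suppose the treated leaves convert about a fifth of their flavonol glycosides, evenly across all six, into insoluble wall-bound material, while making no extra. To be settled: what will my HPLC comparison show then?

The extraction recovers only the soluble pool. Aqueous methanol at 37°C for 30 min dissolves flavonol glycosides but is far too mild to release material covalently bound to the wall. The converted fifth will stay in the pellet and never reach the column.

Absorbed salt could also lower the result by adding dry weight. However, 200 mM NaCl is about 12 mg/mL, so a rough uptake of 0.2 mL per gram of fresh leaf adds 2–3 mg to around 250 mg of dry matter. That is about 1%, too little to matter against a 20% change. Water loss drops out on a dry-weight basis.

Expected result: all six peaks, and their sum in rutin equivalents, will be about 20% lower in treated leaves, with their relative proportions unchanged and no new peaks from the bound material. Compare treated with untreated within each tree, since baseline contents will differ. Salting will give a poorer extract, at roughly 0.8 times the control, even though the leaves' soluble plus bound total is unchanged.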